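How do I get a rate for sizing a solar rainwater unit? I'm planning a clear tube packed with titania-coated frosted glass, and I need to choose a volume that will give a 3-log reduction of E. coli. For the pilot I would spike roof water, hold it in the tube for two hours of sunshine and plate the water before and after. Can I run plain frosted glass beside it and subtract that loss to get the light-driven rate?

Only rely on plain glass as a background after checking both packings in darkness. With roughened acrylic in buffer, the bare material loses about half its suspended E. coli in two dark hours, whereas ZnF16Pc-coated material loses almost none. Subtraction there shortchanges the light-driven effect by about 0.3 log. If that gap comes from cells clinging to the bare surface, frosted glass might do something similar, though titania in roof water could just as well lose more than plain glass.

Run both packings, sunlit and covered, in triplicate for the whole two hours. Calculate D = log10(before/after) for each tube.

Your light-driven reduction is D(coated, sun) − D(coated, covered). Sunlight also kills unaided, so calculate D(plain, sun) − D(plain, covered), and don't attribute that share to titania. It still counts towards the unit's performance.

Divide the light-driven reduction by two hours to get k. Provided the decline is log-linear under comparable sunshine, you need 3/k hours, and the water capacity is that time multiplied by your hourly demand. If the covered losses differ, note the plain-glass loss separately and size from the covered coated baseline.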